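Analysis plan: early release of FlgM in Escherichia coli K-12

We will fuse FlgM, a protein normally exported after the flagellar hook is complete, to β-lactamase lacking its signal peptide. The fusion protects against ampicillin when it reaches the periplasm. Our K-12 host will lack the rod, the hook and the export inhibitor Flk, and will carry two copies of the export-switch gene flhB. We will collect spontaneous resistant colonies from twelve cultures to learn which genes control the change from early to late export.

Before interpreting any isolate, we will delete its export-pore gene fliP and retest it on ampicillin beside its undeleted version. In Salmonella, the equivalent selection yields mutants in secY, part of the general Sec export channel, and these can be about half of colonies picked by size. If K-12 behaves similarly, resistance alone would put irrelevant genes on our list.

Isolates that stay resistant will be set aside as nonflagellar. We will sequence their secY and the fusion's upstream junction, where a deletion could attach a signal peptide.

Isolates that become sensitive will be mapped and sequenced, starting with flhBAE and fliE–fliR. This covers the pore genes fliP, fliQ and fliR, which also yield mutants in Salmonella.

A reviewer may ask, "How much can you trust that sorting, and what if every isolate stays resistant?"

The deletion shows whether resistance needs flagellar export, but it cannot guarantee that our collection holds any flagellar mutants. If all stay resistant, we will confirm the deletions by PCR, then test large and small colonies from fresh independent cultures.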